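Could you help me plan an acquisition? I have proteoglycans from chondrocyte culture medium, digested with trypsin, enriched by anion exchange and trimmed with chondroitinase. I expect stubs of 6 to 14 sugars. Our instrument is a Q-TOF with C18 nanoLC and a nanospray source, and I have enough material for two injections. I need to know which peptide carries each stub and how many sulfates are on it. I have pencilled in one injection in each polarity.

Make the first injection positive and keep the second as a repeat. You might expect protonated ions to shed too much sulfate, but extensive loss happens in the collision cell, while loss in gentle nanospray appears limited. A negative run would sequence your peptides poorly.

Use 0.2% formic acid, a low stable spray voltage and soft transfer settings. Identify each peptide from collision spectra showing at least three b/y ions, the bare peptide or a linker ladder, and m/z 362.11.

Take the sulfate count from the intact neutral monoisotopic mass M, after removing adducts and other modifications:

s = (M − peptide − 993.2809 − 379.1115k)/79.9568

Here k counts disaccharides beyond the hexasaccharide. Require an integer s that fits within 10 ppm. A fragment at peptide + 212.0086 Da means one apparent sulfate is phosphate.

The evidence comes from one setup without a direct polarity comparison, so check your Q-TOF by overlaying precursor chromatograms 79.9568 Da apart. Exactly matching profiles suggest source loss. If that is substantial, treat the counts as minimums and soften the source before repeating.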